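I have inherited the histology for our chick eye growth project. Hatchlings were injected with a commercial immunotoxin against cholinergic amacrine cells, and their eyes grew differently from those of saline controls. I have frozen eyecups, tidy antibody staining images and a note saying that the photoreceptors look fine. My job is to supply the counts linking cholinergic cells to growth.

Nobody has looked at the horizontal cells. Tidy staining cannot tell me which living cells took up toxin, and this class could be mostly gone beside normal photoreceptors. Whether that happens in chicks needs checking.

I'll establish calretinin and calbindin patterns in controls, then count each labeled class through full-depth sections at matched eccentricity. I'll compare each loss, 1 − (treated density / control density), with the cholinergic loss and confirm surprises with a second marker. If another class has fallen substantially, I can only say that the injection altered growth.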